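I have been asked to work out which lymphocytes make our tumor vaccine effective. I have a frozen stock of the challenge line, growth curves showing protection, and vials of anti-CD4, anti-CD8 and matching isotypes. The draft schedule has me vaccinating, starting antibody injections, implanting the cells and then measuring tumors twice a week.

These antibodies will reach the tumor too, and its lineage does not guarantee that it lacks their targets. If one slows the tumor directly, that could cancel out lost immunity, and I would dismiss cells that matter.

I will therefore begin by staining our stock, and tumor recovered from untreated mice, with both depleting clones, gating out host lymphocytes. If both samples are negative, the schedule stands. Otherwise, I will knock the target out of the line and verify that growth and vaccine protection remain while any direct antibody effect disappears.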